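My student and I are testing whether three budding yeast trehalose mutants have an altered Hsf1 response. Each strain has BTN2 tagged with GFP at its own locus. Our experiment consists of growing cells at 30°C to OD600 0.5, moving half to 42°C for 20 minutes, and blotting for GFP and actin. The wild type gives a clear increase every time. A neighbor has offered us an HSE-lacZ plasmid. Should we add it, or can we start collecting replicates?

Start collecting replicates. Both reporter types are needed when you venture beyond heat, because Btn2-GFP may overlook peroxide and HSE-lacZ may overlook starvation. You would then qualify each for every stress without demanding agreement. Accounts of this differ among labs, so pilot it yourself if your project expands.

You are only heating exponential cells, where Btn2-GFP should suffice. Normalize GFP to actin, divide each heated value by its 30°C partner, and compare mutants with wild type across independent cultures, keeping your exposures in the linear range.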